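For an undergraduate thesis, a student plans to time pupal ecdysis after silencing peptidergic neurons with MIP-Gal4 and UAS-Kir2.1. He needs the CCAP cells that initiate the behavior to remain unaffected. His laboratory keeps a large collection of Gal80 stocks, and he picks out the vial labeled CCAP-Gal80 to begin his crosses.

**Why might this stock fall short?** A matching name does not guarantee enough Gal80. It leaves some MIP-Gal4 activity in the crucial neurons of abdominal neuromeres 1–4.

**What should he choose instead?** He should start with Burs-Gal80 or Pburs-Gal80. Those neurons co-express bursicon, and either line suppresses his driver there.

**How can he confirm the choice?** Since the evidence is qualitative and from larvae, he should stain pupae carrying MIP-Gal4, the Gal80 and UAS-mCD8-GFP. Those cells should show CCAP without GFP, while his targets remain green.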